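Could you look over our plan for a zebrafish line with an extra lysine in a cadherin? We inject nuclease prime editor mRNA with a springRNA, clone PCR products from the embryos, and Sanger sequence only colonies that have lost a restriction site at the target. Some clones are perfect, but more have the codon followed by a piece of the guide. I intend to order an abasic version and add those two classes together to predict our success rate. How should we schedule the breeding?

Hold off on breeding, because that sum will overstate your success. The abasic spacer should reduce the clones containing guide scaffold, but the accompanying gain in perfect edits familiar from human cells has not been evident in fish embryos. Forecast from your perfect clones alone.

1. Spend the order on an end-protected pegRNA. After the scaffold, it needs about 13 nt of homology template, the reverse complement of your codon, and a 10–13 nt primer-binding site. The arm matters most, and should give you several times more perfect alleles.
2. Inject the old and new guides into siblings, keep them at 32°C, and sample about ten embryos from each group. Only a few loci support my estimate, so this check is worthwhile.
3. Count colonies that retain the restriction site in your denominator, or sequence the amplicons directly. Your screen discards unedited alleles, so a guide that merely makes fewer errors will look more productive.
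4. Set fish numbers from perfect alleles divided by all alleles. Then outcross the adults and sequence their offspring to measure transmission.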